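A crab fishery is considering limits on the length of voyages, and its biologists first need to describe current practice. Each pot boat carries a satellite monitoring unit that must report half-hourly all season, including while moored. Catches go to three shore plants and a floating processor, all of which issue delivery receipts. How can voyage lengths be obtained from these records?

Most people would cut tracks at port polygons. That needs an in-port record, which even mandatory reporting can miss, so voyages merge. Flagging gaps recovers nothing.

Suppose a boat falls silent at time t1, d1 miles from a dock, and resumes at t2, d2 miles out. At transit speed v, it could arrive at t1 + d1/v and leave at t2 − d2/v. Subtraction gives the available stay: (t2 − t1) − (d1 + d2)/v.

If it vanished inbound, reappeared outbound and this stay exceeds that port's tuned threshold, split at those two times. Corroborate with receipts, counting the processor as a port.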